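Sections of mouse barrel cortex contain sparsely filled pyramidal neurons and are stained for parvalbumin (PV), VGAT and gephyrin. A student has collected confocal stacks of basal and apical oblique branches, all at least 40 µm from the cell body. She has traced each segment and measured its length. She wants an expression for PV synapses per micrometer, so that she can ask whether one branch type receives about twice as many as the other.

Most people would first count PV boutons that contain VGAT and face a gephyrin punctum in the filled cell, then divide by length. To see whether that works, consider how the count arises.

A branch of length L with true density ρ carries ρL synapses. If a fraction m lacks detectable gephyrin and F appositions occur by chance, the expected count is

N = ρL(1 − m) + F.

The measured density is therefore

D = (N − F)/L = ρ(1 − m),

and for two sites,

D₁/D₂ = (ρ₁/ρ₂) × (1 − m₁)/(1 − m₂).

The last factor causes trouble when one site is the soma, where gephyrin misses roughly a fifth to a third of PV synapses, against about a tenth on dendrites. Here every segment lies at least 40 µm from the cell body. Both losses should be modest, leaving the factor near one, far from a twofold effect.

She should count with gephyrin as usual, estimate F by shifting that channel, and compare D between branch types within each mouse. Absolute densities will be slightly low.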